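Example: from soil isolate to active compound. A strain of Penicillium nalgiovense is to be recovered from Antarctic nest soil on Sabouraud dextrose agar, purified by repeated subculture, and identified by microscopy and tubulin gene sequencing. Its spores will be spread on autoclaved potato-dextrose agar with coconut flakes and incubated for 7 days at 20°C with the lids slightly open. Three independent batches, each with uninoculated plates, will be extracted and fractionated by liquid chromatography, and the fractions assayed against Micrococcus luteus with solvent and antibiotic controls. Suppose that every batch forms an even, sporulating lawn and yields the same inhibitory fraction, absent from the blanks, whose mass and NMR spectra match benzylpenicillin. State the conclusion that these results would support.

I start with what the assay responds to. Micrococcus luteus is inhibited by many things, including residual solvent and coconut fatty acids such as lauric acid, so inhibition alone would tell me little. Here, though, the activity follows one fraction, the controls account for solvent and medium, and both mass and NMR spectra identify benzylpenicillin. If the cultures contained none, I might still see inhibition, but I would not see those spectra. Contamination from the antibiotic control would have to reach NMR quantities in every culture extract while sparing every blank, which is very unlikely.

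Next I wonder whether another organism could be the producer, since the lids are slightly open and airborne Penicillium species can make penicillin. A stray colony is possible, but it would have to compete with a dense inoculum and supply enough compound in three independent batches, without disturbing the even lawns or producing any on the uninoculated plates. A passenger in the original isolate is also unlikely after repeated purification, microscopy and tubulin sequencing, which distinguishes this species from relatives such as P. chrysogenum.

The biology fits as well. P. nalgiovense is an established penicillin producer with the necessary biosynthetic genes. Added phenylacetate would improve the yield of benzylpenicillin, but the fungus can obtain some of that side chain from its own metabolism and a complex plant medium.

I would conclude that this Antarctic P. nalgiovense isolate reproducibly produces benzylpenicillin on potato-dextrose agar with coconut under the stated conditions, and that this compound accounts for the fraction's activity against M. luteus. This is a sound identification of a known antibiotic from a new isolate, although it does not show whether the fungus makes it in nest soil.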